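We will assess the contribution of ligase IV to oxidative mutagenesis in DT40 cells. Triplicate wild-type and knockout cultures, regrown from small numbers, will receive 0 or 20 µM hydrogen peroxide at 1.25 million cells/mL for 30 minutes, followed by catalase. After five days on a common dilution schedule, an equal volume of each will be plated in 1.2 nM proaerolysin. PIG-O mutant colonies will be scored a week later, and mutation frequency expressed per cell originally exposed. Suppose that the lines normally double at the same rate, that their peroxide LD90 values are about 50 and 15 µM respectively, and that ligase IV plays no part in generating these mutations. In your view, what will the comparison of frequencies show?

The colony count depends on both the proportion of mutants and the number of viable cells plated. Dividing by cells originally exposed allows for neither killing nor subsequent regrowth, so unequal survival matters directly.

Assuming roughly exponential killing, 20 µM peroxide leaves about 40% of wild-type cells alive (LD90 of 50 µM) and about 5% of knockout cells (LD90 of 15 µM). Shoulders on the survival curves would change these rough estimates, but the dose lies well below one LD90 and above the other, so the gap will be large.

Five days of growth might seem enough to erase that gap. However, survivors doubling at the same rate and diluted on the same schedule keep their relative numbers. Catching up would require the wild type to stall at high density, which routine dilution is meant to prevent. Equal volumes will therefore deliver roughly eight to nine times fewer viable knockout cells, and correspondingly fewer mutants. The untreated cultures will not reveal this because they suffer no killing.

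The treated knockout will thus appear to have a much lower mutation frequency, roughly one-eighth to one-ninth of wild type, while the untreated lines look similar. This would falsely suggest that ligase IV generates most of the mutations. Cells should instead be counted at selection and plated in parallel without proaerolysin, with frequency expressed per viable colony-forming cell plated. Enough cells must also be exposed and carried forward to retain mutants among the few knockout survivors. On that basis, the two lines should show similar induced frequencies.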